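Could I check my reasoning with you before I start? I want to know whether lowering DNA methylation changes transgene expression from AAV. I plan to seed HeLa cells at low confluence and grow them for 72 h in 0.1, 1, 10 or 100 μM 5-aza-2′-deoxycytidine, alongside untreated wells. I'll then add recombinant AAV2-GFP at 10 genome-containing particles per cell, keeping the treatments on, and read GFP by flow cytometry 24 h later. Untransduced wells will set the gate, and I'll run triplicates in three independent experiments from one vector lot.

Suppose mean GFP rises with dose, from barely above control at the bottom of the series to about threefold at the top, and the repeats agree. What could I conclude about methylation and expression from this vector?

5-aza-2′-deoxycytidine is incorporated into replicating DNA, where it traps DNA methyltransferases covalently. That depletes the enzymes and lowers methylation over successive divisions, but each trapped enzyme is also a DNA lesion. So I wonder how healthy your cells will be. Demethylation is usually substantial at roughly 0.1–1 μM, whereas four days at 10–100 μM should cause considerable DNA damage, arrest and death, with little further demethylation. Your effect is small where demethylation should already be working and largest where toxicity dominates.

Could damage push GFP up, though? With AAV, it could. The single-stranded genome must become double-stranded before expression, and genotoxic stress promotes transduction, easily enough to give threefold. Fewer surviving cells would also mean more vector per cell if you dose from control counts, and enlarged, arrested cells are more autofluorescent. All of these would repeat nicely across experiments. Meanwhile, the incoming genomes carry little methylation and mostly remain non-replicating episomes, so there is probably little vector methylation to prevent in 24 hours.

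You could conclude that the drug raises the GFP signal, but you couldn't attribute that to reduced methylation. I'd work at about 0.05–1 μM, wash the drug out, count cells before transduction, and include drug-treated untransduced wells. Measure viability, γH2AX and methylation, including at the vector promoter. Then compare with a DNA-damaging control such as hydroxyurea and a non-covalent DNMT1 inhibitor, to see whether GFP follows damage or demethylation.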